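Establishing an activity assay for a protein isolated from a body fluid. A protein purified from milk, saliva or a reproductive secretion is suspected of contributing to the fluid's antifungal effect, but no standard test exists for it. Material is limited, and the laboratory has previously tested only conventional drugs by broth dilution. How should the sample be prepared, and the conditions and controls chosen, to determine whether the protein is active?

Use a small-volume killing assay in dilute buffer with colony counts, because the salts in standard broth can mask antifungal proteins.

Exchange the protein into assay buffer with a spin desalting column to remove salt, solvent and preservatives. Measure its concentration afterwards and freeze single-use aliquots in low-binding tubes.

Start with washed, log-phase Candida albicans at 100,000 cells/mL in 25 to 50 µL, with 0.3, 3 and 30 µM protein, extending the range to cover its natural concentration. Try 10 mM buffers at pH 4.5, 6 and 7.4, including the pH where the fluid acts. After two to four hours at 37 °C, plate dilutions on Sabouraud agar and count at 24 to 48 hours.

Include a starting count, buffer alone at each pH, a purification blank, an irrelevant protein and LL-37 as a positive control. A dose-dependent fall of tenfold or more on three days is convincing, provided microscopy excludes clumping. Then add back physiological salt and calcium separately.

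If nothing dies, test growth inhibition in dilute medium, which better detects proteins that withhold nutrients. Radial diffusion is handier for screening many fractions. Before calling the protein inactive, repeat the killing assay with equimolar EDTA against an EDTA-only control. Bound calcium can survive buffer exchange and blocks killing by beta-microseminoprotein from semen, though your protein may not behave that way.

To show that the protein contributes to the fluid's effect, deplete it with an antibody and check that adding it back restores the lost activity.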